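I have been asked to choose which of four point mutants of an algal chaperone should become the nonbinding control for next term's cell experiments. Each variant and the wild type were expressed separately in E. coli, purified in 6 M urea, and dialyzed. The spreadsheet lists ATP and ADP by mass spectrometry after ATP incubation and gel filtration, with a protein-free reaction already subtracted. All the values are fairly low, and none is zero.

A quick ranking could reject the very mutant we want. A variant that takes up nothing in the assay may still arrive holding bacterial ATP or ADP, because these can survive denaturation and dialysis. Subtracting a tube without protein leaves that contribution in every row.

So I need five more conditions: each preparation taken through the assay with no ATP added. I cannot borrow the wild type's background for the others. Retention is poorly documented, and even trace differences between batches could reorder values this low.

I will repeat the ATP incubations alongside them, in replicate, with both protein-free blanks. Working in moles and using each tube's recovered protein, I will calculate for each nucleotide:

Gain = (protein with ATP − ATP alone)/monomer − (untreated protein − buffer)/monomer.

My table will show both terms beside the gain. A candidate should have a gain indistinguishable from zero while the wild type's is clearly positive. If its starting load is substantial, zero gain could conceal exchange, so I will test it with ATP labeled differently from our internal standards before recommending it.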